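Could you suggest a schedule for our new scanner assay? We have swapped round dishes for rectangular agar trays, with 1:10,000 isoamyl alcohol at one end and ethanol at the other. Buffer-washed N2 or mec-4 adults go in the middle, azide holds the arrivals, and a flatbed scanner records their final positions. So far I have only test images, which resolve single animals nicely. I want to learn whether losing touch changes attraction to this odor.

Most people would load worms and odor together and scan an hour later. But washed mec-4 animals clump for roughly 15 minutes, so N2 alone gets the freshest gradient. Masking the tray's middle cannot undo that advantage.

Load both strains onto trays without odorant or azide, blot, and wait 15 minutes. Confirm separation with a preview scan, extending everyone's wait if necessary. Then spot odorant and ethanol, followed by azide 5 minutes later. Scan at a fixed time beyond 2 hours, and calculate (odor − control) / (odor + control) from worms paralyzed in equal windows around the spots.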